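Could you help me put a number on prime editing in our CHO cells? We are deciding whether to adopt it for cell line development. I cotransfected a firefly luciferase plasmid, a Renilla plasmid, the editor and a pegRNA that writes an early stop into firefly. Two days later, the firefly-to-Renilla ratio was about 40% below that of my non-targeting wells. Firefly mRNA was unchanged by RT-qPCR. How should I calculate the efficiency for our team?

A drop in firefly signal can have two sources. Some plasmid copies acquire the stop, and a nickase targeted to the gene can also lower protein without writing anything. Your non-targeting guide never brings the editor to firefly, so the 40% can include both and probably overstates editing. Renilla corrects for delivery but cannot be assumed to remove this background. Flat RT-qPCR does not exclude it either, because it can occur with normal transcript levels. Its mechanism is unknown.

I would repeat the experiment this way.

1. Transfect matched replicate wells with the editor and non-targeting guide, the editor and your pegRNA, and Cas9 H840A nickase lacking reverse transcriptase with that same pegRNA. If you use a second nicking guide, include it in the nickase wells too.
2. Collect DNA and lysate in parallel at about 48 hours.
3. Deep-sequence the firefly target amplicon. Divide reads with exactly the intended edit by all aligned reads, and list indels separately. This is the efficiency to give your team.
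4. Call the firefly-to-Renilla ratios N for non-targeting, K for nickase and P for prime-edited wells. Total loss is 1 − P/N, background is 1 − K/N, and editing-associated loss is roughly 1 − P/K.
5. Compare that last value with sequencing across replicates, and quote sequencing if they disagree. The approximation is unvalidated and assumes that the effects multiply, that both enzymes cause equal background, and that edited copies produce no light.

The evidence for this background is limited, and there is no universal correction factor, so your own nickase wells must establish its size for luciferase in CHO cells. For now, report a 40% reduction in normalized luciferase signal, with editing unmeasured and probably lower.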